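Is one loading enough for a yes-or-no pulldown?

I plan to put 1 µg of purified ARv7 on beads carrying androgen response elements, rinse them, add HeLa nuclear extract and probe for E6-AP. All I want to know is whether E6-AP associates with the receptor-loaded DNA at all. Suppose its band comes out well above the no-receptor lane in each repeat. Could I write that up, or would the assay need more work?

A hasty verdict that the loading spoils the experiment would throw away a valid positive. It is true that ARv7 recovers less E6-AP at about four times its best input, even after unbound receptor is rinsed away, and 1 µg could be in that range. This matters when someone interprets a faint band as poor recruitment or ranks ARv7 against another isoform. For those purposes, the default is to titrate each receptor through the entire assay.

You are asking only whether association occurs, and the band you describe is well above background. Reduced recovery could hide an association, but it cannot undo one that you can clearly see. A better input might give a darker band, and your answer would still be yes.

The ordinary procedure is enough:

1. Split one batch of DNA beads between two tubes. Add your 1 µg of ARv7 to one and the same volume of receptor buffer to the other.
2. Allow binding, then rinse both tubes alike to remove free protein.
3. Give both the same amount of extract for the same time. For example, use 1 mg for 45 minutes with 2 µg of DNA.
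4. Wash identically, elute, and run the samples on one gel beside a little of the starting extract.
5. Probe for E6-AP and compare the lanes at the same exposure. Probe for ARv7 as well, to document that receptor remains on the beads.
6. Carry out your independent repeats, and show the no-receptor lane in the figure.

Word the claim as association, since a pulldown from extract does not establish direct contact, and leave the strength of recruitment out of it. With the result you describe, keep your loading and report that E6-AP associates with the DNA beads in an ARv7-dependent manner.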